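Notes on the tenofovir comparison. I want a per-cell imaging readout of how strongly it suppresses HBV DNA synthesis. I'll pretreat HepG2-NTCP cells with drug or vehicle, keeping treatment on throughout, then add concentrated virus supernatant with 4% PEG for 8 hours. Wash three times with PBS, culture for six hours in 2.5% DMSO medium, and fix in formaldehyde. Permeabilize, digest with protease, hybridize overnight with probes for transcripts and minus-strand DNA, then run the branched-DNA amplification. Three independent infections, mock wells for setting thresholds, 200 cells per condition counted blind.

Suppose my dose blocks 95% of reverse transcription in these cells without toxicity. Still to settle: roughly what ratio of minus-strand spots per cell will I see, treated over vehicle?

Fixation comes only 14 hours after adding virus, and every DNA-containing virion already carries a complete minus strand. Tenofovir cannot remove that DNA. PEG promotes heavy attachment, and PBS washes will leave both bound and internalized particles, which protease digestion opens to the probes.

Could new synthesis outweigh this input? It requires cccDNA formation, transcription, pregenomic RNA packaging and reverse transcription, which together take days to build up. At 14 hours, virtually every minus-strand spot will come from the inoculum, equally in both arms. Mock wells receive no virus, so their threshold won't subtract it.

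**I should expect a treated-to-vehicle ratio of about 1, rather than 0.05**, even with the drug working perfectly well.

I'll move the readout to roughly days 6–9, maintaining treatment, and keep the 14-hour wells to document input. I'll also include an entry-blocked control with Myrcludex B to estimate lingering surface inoculum. Internalized input and cccDNA will still leave a floor, so even the later ratio may exceed 0.05.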